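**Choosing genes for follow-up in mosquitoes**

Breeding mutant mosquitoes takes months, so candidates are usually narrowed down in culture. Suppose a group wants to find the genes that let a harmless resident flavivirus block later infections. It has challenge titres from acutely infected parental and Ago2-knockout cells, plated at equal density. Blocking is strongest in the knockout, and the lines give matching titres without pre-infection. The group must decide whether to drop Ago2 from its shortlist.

Ago2 should stay until cell health is known. The first virus may severely damage RNAi-deficient cells, lowering challenge titres even if normal blocking has been lost. Neither equal plating nor challenge-only controls detect this. Follow both lines with the first virus alone through harvest, using microscopy and MTT, and calculate 100 × infected signal / mock signal for each. Only if they remain comparably healthy does retained blocking argue for dropping Ago2. A sicker knockout leaves its role unresolved. Evidence across viruses is limited, so make this measurement before choosing.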